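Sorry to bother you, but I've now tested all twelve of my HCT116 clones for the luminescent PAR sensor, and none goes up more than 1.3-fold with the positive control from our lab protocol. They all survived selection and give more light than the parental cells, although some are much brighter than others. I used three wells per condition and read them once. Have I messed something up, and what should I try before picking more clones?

Probably not, and I wouldn't pick more clones yet. When all twelve glow but none responds, the shared assay conditions are the first suspect. In order, I'd consider these causes:

- The positive control may be too strong, or stale. Peroxide at the hundreds of micromolar used for blots can suppress a WWE split-luciferase sensor's light, making good clones look dead. Signal rises up to roughly 50 µM, though the limit may differ in HCT116. Try fresh peroxide in twofold steps from about 3 to 200 µM for 30 minutes, and choose a dose where signal is still rising. Use pyruvate-free medium, since pyruvate destroys peroxide. MMS at a few hundred micromolar is a useful second trigger.
- The single read may have missed the peak. One read at 30 minutes usually suffices, but if no dose works, add luciferin first, let the baseline settle, then treat and read every two minutes for an hour.
- The sensor may be overexpressed, which raises background, so your brightest clones may not be your best.

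Test one dim, one medium and one bright clone at about 70% confluence, alongside a working sensor line if you have one. Include vehicle wells and some pretreated for an hour with 1 µM olaparib, which should block a real response. If available, add a nonbinding sensor (R163A for RNF146 WWE), where falling light reveals interference with luciferase. Normalize to each clone's vehicle wells, first dividing each well by its own baseline for kinetic reads, then rescreen all twelve under the best condition.

If nothing responds, check PAR by western blot or staining, adding a PARG inhibitor because blots can miss modest rises. No increase even then points to the treatment, while a clear increase at low doses means you should verify the construct. Meanwhile, freeze a vial of each clone.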